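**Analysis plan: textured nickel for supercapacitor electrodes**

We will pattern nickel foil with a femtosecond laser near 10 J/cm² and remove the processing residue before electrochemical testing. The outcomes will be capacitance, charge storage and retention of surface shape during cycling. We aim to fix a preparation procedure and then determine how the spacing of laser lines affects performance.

**Rationale.** Cleaning will be chosen before line spacing is varied. On Pt-10Ir textured at this fluence, one minute of ethanol sonication breaks away structural pieces up to about 10 µm long, yet the surface retains a well-textured appearance. Inspection after cleaning alone can thus assign cleaning losses to the laser. On that alloy, a CO₂-snow jet removes smaller pieces, up to about 4 µm, and leaves greater capacitance. Neither finding has been established for nickel.

**Procedure.**

1. We will prepare six electrodes from one foil with identical laser settings and assign three to each treatment.
2. Before any cleaning, we will record electron micrographs at sites located relative to a reference mark. These images are essential, since every later judgment of loss depends on them.
3. One group will receive a minute of ethanol sonication. The other will receive CO₂ snow from a nozzle at about 30° to the stage.
4. We will image the recorded sites again at the same magnification and tilt.
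5. Each electrode will undergo 45 voltammetry cycles in saline, with a common scan rate and a potential window suited to nickel. Capacitance and charge storage will be calculated from the same cycle for all electrodes and divided by geometric area.
6. We will image the sites a third time.

**Interpretation.** Micron-sized features that disappear between the first and second images will count as breakage. Changes between the second and third will indicate instability during cycling. A tie will not be read as absence of damage, and any electrical gap will be reported without assigning it to breakage, since this design only ranks the treatments.

**Decision.** The spacing experiment will use snow if it conserves more texture, capacitance or charge storage at comparable stability. In any other case, it will use sonication.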